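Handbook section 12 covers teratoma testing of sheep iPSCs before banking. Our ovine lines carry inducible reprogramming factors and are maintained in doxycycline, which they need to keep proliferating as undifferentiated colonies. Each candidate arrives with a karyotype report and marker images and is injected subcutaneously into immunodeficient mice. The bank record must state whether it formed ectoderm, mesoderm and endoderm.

Dosing for two weeks and then waiting a month invites false negatives, because established grafts may still need doxycycline.

1. Provide 2 mg/mL in drinking water until tumors approach 10 mm, within humane limits. Budget about seven weeks, since small grafts cannot spare tissue.
2. Withdraw and measure daily, because diameters can halve within a week.
3. Harvest on day seven, when all three layers can already stain. Collect earlier upon halving or at 5 mm to preserve material.

This schedule has only narrow support, from pig cells, so confirm it against your sheep measurements.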